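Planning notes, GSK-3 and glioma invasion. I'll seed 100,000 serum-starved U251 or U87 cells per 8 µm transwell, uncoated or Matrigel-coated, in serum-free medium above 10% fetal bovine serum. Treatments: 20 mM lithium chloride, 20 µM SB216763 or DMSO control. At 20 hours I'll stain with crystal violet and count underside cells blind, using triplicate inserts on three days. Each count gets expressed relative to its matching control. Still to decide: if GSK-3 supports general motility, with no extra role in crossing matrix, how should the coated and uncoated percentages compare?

An uncoated insert requires cells to attach, move toward serum and squeeze through the pores. A coated insert requires all of that plus passage through Matrigel, so its raw counts will be lower. Dividing each count by its own control cancels the cost of the barrier and leaves the fractional effect of the drug.

Dead or detached cells would also be missing from the underside. Could that distort the comparison? These are ordinary working concentrations, and 20 hours is short for substantial killing of these robust lines. Both insert types also get the same cells, dose and exposure, so a modest loss would lower both percentages together and leave their ratio essentially unchanged.

If GSK-3 supports only general motility, the coated and uncoated percentages should therefore fall by about the same amount. For example, 50% of control on uncoated inserts predicts about 50% on Matrigel. I'll calculate the coated-to-uncoated ratio of percentages for each day, expecting about 1 for both inhibitors in both lines. An extra role in crossing matrix would push it consistently below 1.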